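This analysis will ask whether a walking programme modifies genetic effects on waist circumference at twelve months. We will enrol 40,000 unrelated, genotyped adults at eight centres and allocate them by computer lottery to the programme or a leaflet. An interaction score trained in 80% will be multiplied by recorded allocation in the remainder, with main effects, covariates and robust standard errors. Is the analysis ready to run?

Activity and body size can each affect the other, and pairs like that can confuse a score-by-exposure test. If people's girth influenced their walking, differently for different genotypes, habitual walking would have girth embedded in it. The product would predict waist size automatically, suggesting modification in the wrong direction however the standard errors were computed.

For this to happen, though, the participants' own characteristics must have some say in the exposure. Yours is the arm drawn by lottery. Heavier people may well attend fewer walks, but you are analysing allocation, which neither waist nor genotype can influence.

The direction is thus known by design, and the conventional test is appropriate. Please proceed with interaction score times recorded allocation, keeping allocation and the additive and interaction scores as main effects, and report the coefficient with its robust interval.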